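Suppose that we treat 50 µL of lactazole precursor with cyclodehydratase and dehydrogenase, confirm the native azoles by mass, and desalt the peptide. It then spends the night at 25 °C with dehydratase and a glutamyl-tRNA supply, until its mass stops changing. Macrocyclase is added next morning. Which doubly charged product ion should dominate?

One step here is driven to exhaustion, although the target requires it to stop short. Beyond a certain point, forcing a step often favours a competing product. Premixed magnesium phosphate cement is an example: milling its powder finer gives less of the desired water-rich mineral and more of a drier one, probably because water enters less easily.

Here the forcing is a night of uninterrupted dehydration. Five serines remain after azole formation, and native maturation dehydrates only four. Ring closure probably rescues the other by capturing the peptide first, but our macrocyclase arrives too late. Predicting the native ion at m/z 701.20 would therefore overestimate the mass.

Correct azoles do not protect the spare serine. All five react, so expect mainly Dha4-lactazole, with an extra dehydroalanine, 18 Da light at m/z 692.20. Adding dehydratase and macrocyclase together after the azoles happens to give the opposite error, 18 Da heavy. For native lactazole, supply every enzyme from the start at 1–2 µM and incubate overnight at 25 °C.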